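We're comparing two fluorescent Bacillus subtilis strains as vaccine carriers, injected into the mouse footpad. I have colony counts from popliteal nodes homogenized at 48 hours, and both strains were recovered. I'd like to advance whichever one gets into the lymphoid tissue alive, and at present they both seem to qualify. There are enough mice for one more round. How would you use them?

Divide each group between repeat plating and microscopy. A strain trapped on the capsule or in neighboring lymphatics can still produce several hundred colonies, so neither qualifies yet. That magnitude has little testing behind it, and imaging will check your case.

Section nodes with their surroundings attached, stain for B220 and CD3, and scan every section in full. Record intact bacteria per mouse by location: surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Advance a strain only if it grows in culture and appears within the B-cell or T-cell zones.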